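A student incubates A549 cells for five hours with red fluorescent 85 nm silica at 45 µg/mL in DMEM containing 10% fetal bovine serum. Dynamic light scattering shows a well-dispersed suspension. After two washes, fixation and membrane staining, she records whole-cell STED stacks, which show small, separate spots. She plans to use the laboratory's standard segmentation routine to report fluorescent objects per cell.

**1. What would a hasty rejection of her counts get wrong?**

It would blame an artefact whose cause is missing. In serum-free medium, silica can pass light scattering and centrifugation checks yet form micrometre-sized agglomerates on membranes. These saturate the detector and cannot be split into spots. Her medium contained 10% serum, which prevents such masses at moderate doses, and her images of exposed cells agree.

**2. How should she proceed?**

She should run the routine as planned. That means deconvolving the stacks, applying Otsu thresholds and separating neighbouring signals by watershed. She then fills the membrane outline and counts the objects lying entirely within it. She has no reason to repeat the exposure.

**3. What does the resulting number mean?**

It gives the objects internalised per cell after five hours with serum. At about 75 nm lateral resolution, most spots from 85 nm silica appear to be single particles. Some may hold more, so her chosen label, objects per cell, is the right one.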